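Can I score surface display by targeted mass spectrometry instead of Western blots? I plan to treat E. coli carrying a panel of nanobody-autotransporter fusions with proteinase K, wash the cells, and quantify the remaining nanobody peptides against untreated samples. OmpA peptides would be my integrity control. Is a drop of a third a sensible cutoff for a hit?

No, a fixed cutoff could pass background loss. On blots of MC1061 expressing such fusions, OmpA can survive while nearly half of periplasmic SurA goes, and a fusion can fall equally without surface staining. Changing the detector won't remove that risk, although its size in your panel needs measuring. Add SurA peptides to your target list. Split each culture into mock and digested portions, stop with PMSF, wash, and calculate fractional losses within each pair. Keep clones whose nanobody loss clearly exceeds their SurA loss, then confirm them by immunofluorescence without permeabilization.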